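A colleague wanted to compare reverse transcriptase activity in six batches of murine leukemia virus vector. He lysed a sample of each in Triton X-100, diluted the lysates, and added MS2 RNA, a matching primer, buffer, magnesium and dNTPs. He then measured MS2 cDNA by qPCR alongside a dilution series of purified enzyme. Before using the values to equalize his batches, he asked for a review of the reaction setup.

Rejecting these values because the mix lacks ATP and inositol hexakisphosphate (IP6) would mean repeating a properly designed assay. That objection applies when melittin-permeabilized particles must copy their own genome inside the core. In that reaction, dNTPs and IP6 can leave synthesis poor unless millimolar ribonucleotides, such as 6.7 mM ATP or CTP, are also present.

Here the detergent has released the enzyme, and the template is added MS2 RNA. Free reverse transcriptase needs neither ribonucleotides nor IP6 to copy it, so the setup can stand.

He should analyze the run in the ordinary way. That means plotting Cq against the logarithm of standard activity, reading each lysate from the line, and multiplying by its dilution factor. Samples should lie within the standards and well clear of the no-enzyme blank, and two dilutions of one lysate should agree after correction. If those checks pass, he can equalize the batches by enzyme activity, bearing in mind that this is a different quantity from transducing titer.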